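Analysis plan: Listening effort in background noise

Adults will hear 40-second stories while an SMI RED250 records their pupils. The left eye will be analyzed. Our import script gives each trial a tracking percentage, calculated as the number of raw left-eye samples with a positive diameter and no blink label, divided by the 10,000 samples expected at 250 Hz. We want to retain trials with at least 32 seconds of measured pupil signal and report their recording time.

We will multiply each trial's tracking percentage by 40 seconds and retain trials scoring at least 80%, which equals 32 seconds. This conversion overstates recording time when the percentage is SMI's own tracking ratio, which does not penalize blinks and can therefore hide long dropouts labeled as blinks. Our script already counts every blink sample as missing in the analyzed eye, so any such dropout lowers the score. No correction is needed, and we will report the median and minimum products as measured seconds before cleaning.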